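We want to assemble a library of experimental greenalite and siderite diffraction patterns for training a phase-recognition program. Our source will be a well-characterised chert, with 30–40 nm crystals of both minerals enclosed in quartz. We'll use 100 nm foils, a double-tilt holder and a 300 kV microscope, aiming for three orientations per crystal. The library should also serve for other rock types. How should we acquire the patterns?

A reference ought to represent one substance, yet each of yours will be viewed through another. A thick crystalline host imprints itself twice, through its own strong reflections and through extra spots formed when it rediffracts the inclusion's beams. Masking removes only the first contribution. Your program could therefore learn quartz-dependent spots as signatures of greenalite or siderite, and then miss those minerals in other rocks.

You can remove both contributions at the microscope. In chert foils like these, irradiation makes the quartz amorphous while the two minerals still diffract. The difference is unexplained and has no measured dose limits, so try it on a surplus crystal of each.

After calibrating on fresh quartz, keep one untreated pattern per target. Expose the crystal and its entire selected area at imaging brightness, increasing gradually if required without bringing the probe to full focus. When the quartz spots have become a halo near 4 Å, compare patterns at the original tilt. Reject crystals whose spots have shifted or that show new reflections, such as magnetite's at 2.97 and 2.53 Å.

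Now collect your three orientations, irradiating again whenever tilting introduces crystalline quartz, and subtract the halo as background. Check siderite entries against 3.59, 2.79, 2.35 and 1.73 Å. Admit a crystal as greenalite only after edge-on viewing shows both its 7.2 Å basal spacing and its roughly 23 Å superlattice.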